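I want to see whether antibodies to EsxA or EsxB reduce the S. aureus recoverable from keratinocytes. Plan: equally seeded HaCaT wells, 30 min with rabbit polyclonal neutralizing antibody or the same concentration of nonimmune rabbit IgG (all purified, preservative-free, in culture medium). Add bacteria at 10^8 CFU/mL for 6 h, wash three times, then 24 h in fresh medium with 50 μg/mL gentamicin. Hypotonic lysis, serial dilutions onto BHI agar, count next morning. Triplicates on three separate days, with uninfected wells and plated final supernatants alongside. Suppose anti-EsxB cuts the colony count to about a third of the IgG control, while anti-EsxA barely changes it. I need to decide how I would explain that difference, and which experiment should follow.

Gentamicin protection depends on intact host cells, so I would first ask whether anti-EsxB kills them. It would need to remove roughly two thirds of the infected cells beyond any loss with control IgG. That is unlikely for a purified antibody against a bacterial protein, with no azide or active serum complement carried in. Six hours at this inoculum may itself damage the monolayer, but all infected groups share that exposure, and neutralizing a virulence factor would more likely spare cells.

Rabbit IgG also binds staphylococcal protein A, which could alter clumping or attachment. However, your matched IgG and anti-EsxA carry the same Fc, so this poorly explains a selective threefold drop.

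I would read the result as anti-EsxB reducing the recoverable intracellular bacteria, provided the supernatants are essentially sterile. Antibody acts mainly outside cells, so reduced attachment or entry is the leading explanation, though this late endpoint also includes survival. The anti-EsxA result does not exclude a role for EsxA, which may be less accessible. Next, measure adherent bacteria after a short infection, then protected bacteria after about one hour and 24 hours of gentamicin, counting viable keratinocytes alongside. An early deficit indicates attachment or entry, while a later one indicates persistence. Preabsorbing the antibody with EsxB should abolish the effect.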